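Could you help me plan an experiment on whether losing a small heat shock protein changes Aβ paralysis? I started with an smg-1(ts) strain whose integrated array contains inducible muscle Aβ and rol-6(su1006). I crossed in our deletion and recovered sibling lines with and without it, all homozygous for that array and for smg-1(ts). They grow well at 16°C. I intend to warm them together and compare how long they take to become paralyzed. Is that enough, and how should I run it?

Your comparison is sound. The time to worry about rol-6 is when a Roller strain is set against one marked with intestinal GFP, because Rollers paralyze later with the same Aβ construct and can seem protected. Your siblings inherited the very same array, so the marker is present on both sides. The sibling with the intact gene is the right reference, and you can proceed as planned.

1. Synchronize both genotypes and raise them at 16°C on the same batch of plates. Confirm that both have reached the third larval stage, then move them to 25°C.
2. Do a pilot to locate the onset. Begin checking 12 to 18 hours after the shift, favoring the early end in case the deletion speeds things up. Continue every two hours.
3. For the main experiment, prepare three populations of each genotype, with more than 100 worms per genotype altogether. Have a colleague code the plates, and apply one definition of paralysis throughout. Perform at least three independent runs.
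4. Include deletion worms without the Aβ array, so that you will notice if the mutation causes paralysis at 25°C by itself.
5. Draw curves of the fraction not paralyzed over time and take T50, the time at which half are paralyzed. For every run, calculate T50(deletion) minus T50(intact sibling). A negative value means that losing the gene hastens paralysis, and a positive value means that it delays it. Give the average and the variation between runs.
6. Collect extra worms about 24 hours after warming for an Aβ immunoblot. Total the monomer and oligomer signals in each lane and divide by a loading measure. This tells you whether a change in timing comes with a change in the amount of Aβ.

You can report the sibling difference as it stands, with no allowance for rolling.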